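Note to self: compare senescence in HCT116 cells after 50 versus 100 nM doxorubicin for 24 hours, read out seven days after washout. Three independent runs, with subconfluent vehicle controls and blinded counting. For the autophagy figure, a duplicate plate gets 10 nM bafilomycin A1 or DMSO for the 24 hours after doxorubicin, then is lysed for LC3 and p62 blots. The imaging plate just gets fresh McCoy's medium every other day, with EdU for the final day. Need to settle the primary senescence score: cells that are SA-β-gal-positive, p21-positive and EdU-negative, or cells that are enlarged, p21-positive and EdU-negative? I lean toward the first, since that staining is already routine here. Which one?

The two scores share p21 positivity and absence of EdU, so the choice turns on whether SA-β-gal or enlargement is the better third criterion across these doses. SA-β-gal reports lysosomal content and activity, and it would be misleading if the groups differed in lysosomal function for reasons unrelated to senescence.

Bafilomycin could cause such a difference, because it blocks lysosomal acidification and might leave effects after removal. However, it goes only onto the duplicate plate, which is lysed for blots. The imaged cells never encounter it, so their staining cannot be affected. Crowding and exhausted medium can also produce positive staining, but the vehicle controls are subconfluent and the medium is replaced every other day.

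Doxorubicin itself can increase lysosomal content in cells that are only temporarily stressed. Seven days of recovery reduces that concern, and requiring p21 together with a full day without EdU incorporation excludes most cells that have resumed cycling. HCT116 cells have functional p53, making p21 an appropriate marker. Neither score proves that arrest is permanent, so that limitation does not favor one over the other.

Enlargement is also less uniform than it appears. Doxorubicin can leave HCT116 cells arrested with doubled DNA content or drive them into polyploidy, and the proportions may differ between 50 and 100 nM. Cell area further depends on spreading and local density. A size cutoff could therefore partly measure ploidy or available space, and it would require a new threshold without offering a clear gain in specificity. Judging blue staining has some subjectivity too, but the method is established locally, counting is blinded, and three independent runs will show how reproducible the dose difference is.

Nothing in the design undermines the routine stain. The primary score should be the fraction of cells that are SA-β-gal-positive, p21-positive and EdU-negative, and the experiment can proceed as planned.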